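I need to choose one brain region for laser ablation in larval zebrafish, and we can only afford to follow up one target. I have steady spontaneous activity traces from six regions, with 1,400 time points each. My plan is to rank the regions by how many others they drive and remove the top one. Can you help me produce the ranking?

Secure the network first, because your top region could owe its rank to invented outputs. With even a few nonlinear couplings, linear measures can add edges throughout the circuit that still beat phase-shuffled controls.

Make one ranking from partial directed coherence (PDC), using Bayesian information criterion order selection and no fewer than 100 phase-randomised surrogates. Make another from partial mutual information on mixed embedding (PMIME). Spanning all reasonable delays, it picks past values by their added information about each region's future until gains lose significance. Count nonzero outgoing scores.

If PDC yields many more edges in a very different pattern, do not ablate on its advice, even where interactions seem linear. Use PMIME's ranking unless coupling may be confined to frequency bands, where it can mislead. Linear coupling within bands favours PDC. Nonlinear coupling within bands leaves your target undecided.

This behaviour has not appeared consistently across labs. Before committing fish, simulate known circuits matching your spectra and duration, with linear, quadratic and band-limited connections. Over about 100 repeats, confirm that true outputs are recovered and false ones stay around your significance level or lower.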